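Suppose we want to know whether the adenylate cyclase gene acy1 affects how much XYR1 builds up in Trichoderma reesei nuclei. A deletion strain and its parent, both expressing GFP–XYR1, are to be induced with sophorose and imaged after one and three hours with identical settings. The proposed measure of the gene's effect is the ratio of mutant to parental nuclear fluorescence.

GFP can fluoresce with or without XYR1 attached. Background-corrected nuclear intensity is therefore proportional to I + F, where I is intact nuclear fusion and F is fluorescent nuclear fragments. The measured ratio is (I + F) in the mutant divided by (I + F) in the parent. It matches the ratio of intact factor only if F is negligible or forms the same share in both.

Neither condition can be assumed. In non-denaturing extracts of induced germlings, full-length GFP–XYR1 falls and GFP-sized fragments rise between these two times, despite reports of brilliant nuclei.

Separating the species requires separation by size, which means an anti-GFP blot of each strain at each imaging time. Yet a blot also includes anything broken during extraction. So divide every harvest between routine extraction and immediate TCA lysis, and load equal protein on one gel.

If the TCA lanes are predominantly intact for both strains and times, keep the fluorescence ratio. If fragments persist strongly, judge acy1 by the ratio of full-length TCA bands, stated as an effect on whole-cell XYR1.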